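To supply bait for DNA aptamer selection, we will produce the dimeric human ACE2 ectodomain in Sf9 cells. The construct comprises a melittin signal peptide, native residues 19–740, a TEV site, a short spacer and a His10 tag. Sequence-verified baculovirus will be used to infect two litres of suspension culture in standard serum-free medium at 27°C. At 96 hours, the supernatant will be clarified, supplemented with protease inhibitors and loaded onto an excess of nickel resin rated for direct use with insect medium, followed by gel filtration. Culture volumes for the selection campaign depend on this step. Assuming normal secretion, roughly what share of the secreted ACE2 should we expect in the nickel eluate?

Insect medium can strip nickel or compete with binding, but the compatible resin, used in excess, makes that a small concern. A dimer bearing two His10 tags should bind tightly, so the usual expectation would be recovery of 80 percent or more. That assumes the tags are still present at harvest.

ACE2 is itself a zinc carboxypeptidase, and this construct retains its active site while ending in an exposed, flexible run of histidines. Each secreted molecule therefore spends up to several days among enzymes that might remove its terminal residues one at a time. Insect medium is mildly acidic, close to the pH that ACE2 favours, and encounters become more frequent as the protein accumulates. Histidine is not its preferred substrate, and some His-tagged ACE2 constructs purify successfully, but even slow trimming could matter over 96 hours.

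Proteases released by dying cells add to this risk, since the stretch just before residue 740 is susceptible to cleavage. Inhibitors added at harvest cannot reverse either loss, and ordinary EDTA-free cocktails would not be expected to stop ACE2. The dimer offers some protection because one surviving tag may suffice. However, trimmed protein would look almost normal on a gel while passing straight through the column.

The prudent expectation is that only a minority reaches the eluate, perhaps 10 to 30 percent and possibly less. Self-trimming is a plausible inference rather than a certainty, and the figure is only a planning estimate. Before fixing culture volumes, run a small 96-hour culture and compare input, flow-through and eluate using both anti-ACE2 and anti-His blots. If untagged ACE2 appears in the flow-through, move the tag to the N terminus, just after the signal peptide, before scaling up.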